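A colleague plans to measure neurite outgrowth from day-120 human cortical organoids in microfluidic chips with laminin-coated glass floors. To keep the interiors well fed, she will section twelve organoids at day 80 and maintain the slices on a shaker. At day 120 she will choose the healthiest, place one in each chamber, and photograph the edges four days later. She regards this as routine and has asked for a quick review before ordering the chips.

The forty days on the shaker need to go. Freshly cut slices of mature organoids attach to coated glass and sprout, but practical experience with such chips is that slices floated for weeks, or only days, do not attach. She could preserve the interiors and still have no outgrowth to photograph. The reason is unknown, and the suggestions that the cut face heals or that the slice curls away from the glass have not been tested.

I recommend this sequence.

1. Grow the twelve organoids intact to day 120, and have the coated chips ready that morning.
2. Cut slices of 200–250 µm that day.
3. Give them 1–3 hours in the incubator, then plate them. This timing works, though it has not been run alongside delayed plating and three hours is not a measured cutoff.
4. Keep slices with dead or missing centres. Cortical organoids generally have less necrosis than unguided ones, and the core tends to drop out during cutting or within a few days. The remaining ring attaches and sprouts.
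5. Count attached slices after the medium change on day two, and photograph outgrowth on day four.

If her timetable forces a gap, she should try it beforehand on several organoids from one batch. She would cut half early and float the slices for the intended gap, cut the others on plating day, and plate about ten slices per group identically. The same day-two and day-four checks will tell her whether the gap matters, without explaining why. Clearly poorer results from stored slices mean cutting fresh, while good attachment and sprouting in both groups make that gap acceptable. If neither group attaches, she should examine coating, handling and tissue health, then repeat.

She should order the chips and move the sectioning to day 120.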